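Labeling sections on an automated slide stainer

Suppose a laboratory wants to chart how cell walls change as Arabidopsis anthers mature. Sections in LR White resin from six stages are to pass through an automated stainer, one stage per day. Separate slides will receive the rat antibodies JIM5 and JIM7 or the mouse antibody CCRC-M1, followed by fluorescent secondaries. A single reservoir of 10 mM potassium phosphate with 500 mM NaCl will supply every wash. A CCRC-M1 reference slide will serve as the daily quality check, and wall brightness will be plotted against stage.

A curve drawn straight from these slides could present unreliable labeling as a developmental change. On Arabidopsis LR White sections, JIM and LM antibodies bind less consistently when washes contain 500 mM NaCl. A bright CCRC-M1 reference cannot vouch for them, however precisely the machine dispenses.

Test the buffer before committing the series. Cut adjacent sections from tissue known to bind each JIM antibody, and label about three slides at 500 mM NaCl and three at 100 mM. The latter buffer is 10 mM potassium phosphate, pH 7.2, with 5.84 g/L NaCl, used for both washing and diluting the anti-rat secondary. It gives interpretable JIM5 and JIM7 labeling, although the gain in consistency remains unsettled.

Match antibody lots, dilutions, times and exposure. Include slides without primary in each buffer, since less salt may raise background. Repeat on another day to catch intermittent failure.

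If both buffers perform well every time, keep the single reservoir. If both perform poorly, examine the antibodies and tissue preparation. If 100 mM gives stronger or steadier specific signal, run all JIM slides in it as a separate batch.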